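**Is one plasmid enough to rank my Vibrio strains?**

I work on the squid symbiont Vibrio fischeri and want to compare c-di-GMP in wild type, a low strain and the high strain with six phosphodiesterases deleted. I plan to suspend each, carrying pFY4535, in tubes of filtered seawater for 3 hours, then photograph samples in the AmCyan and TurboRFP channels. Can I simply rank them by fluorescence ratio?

A sensor ratio describes the cells carrying the sensor, so it matters whether they represent what you mean to study. That becomes a problem in squid mucus, where your high strain with pFY4535 forms small, diffuse groups instead of aggregates, and morphology requires separate animals with a plain label.

Your samples come from tubes of seawater, where this sensor alone is suitable for ranking strains. Keep imaging settings fixed, outline cells in AmCyan, subtract the background from each channel, and divide TurboRFP by AmCyan. Then rank the three strains as planned.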